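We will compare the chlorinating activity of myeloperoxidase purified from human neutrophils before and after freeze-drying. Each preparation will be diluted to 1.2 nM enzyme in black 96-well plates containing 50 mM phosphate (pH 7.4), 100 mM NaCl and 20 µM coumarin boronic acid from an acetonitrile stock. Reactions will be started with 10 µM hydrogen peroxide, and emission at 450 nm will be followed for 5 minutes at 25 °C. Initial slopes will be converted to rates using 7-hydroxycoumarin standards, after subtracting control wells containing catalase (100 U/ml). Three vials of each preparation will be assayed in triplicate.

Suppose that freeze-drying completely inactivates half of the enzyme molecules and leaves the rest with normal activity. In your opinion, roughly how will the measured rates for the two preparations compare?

Let's imagine we get the wrong ratio despite clean controls, and work backwards. Catalase removes peroxide, so those wells cannot show us peroxide oxidising the boronate directly. That signal would survive subtraction in both preparations and make them look more alike.

How large would it be? Peroxide reacts with aryl boronates at roughly 1 to 2 per molar per second. With 10 µM peroxide and 20 µM probe, we get about 0.3 nM product per second. If we allow myeloperoxidase a rough turnover of ten per second at this pH, 1.2 nM enzyme makes about 12 nM hypochlorous acid per second. The probe captures that within seconds, since it reacts thousands of times faster than peroxide does, and acetonitrile does not appreciably compete for it. We would then be comparing 6.3 with 12.3, a ratio of 0.51. To push that to 0.6, the background would have to reach a quarter of the original enzymatic rate, about ten times our estimate.

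The other thing our controls would miss is a response that stops being proportional to enzyme. At our estimated rate, the stronger preparation uses about a third of the peroxide in five minutes, and more if turnover is faster. Accumulating hydroxycoumarin can also be chlorinated or oxidised, which standards in buffer would not reveal. Both effects could bend the later trace and compress an endpoint comparison. However, we are taking initial slopes, and during the first half minute or so little peroxide has gone and the probe greatly outnumbers its product.

We should therefore see the freeze-dried preparation give about half the rate of the original, using the early linear part of each trace. Both contain 1.2 nM total enzyme, but only 0.6 nM remains active after drying, and direct peroxide oxidation should shift the ratio by only a percentage point or two.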